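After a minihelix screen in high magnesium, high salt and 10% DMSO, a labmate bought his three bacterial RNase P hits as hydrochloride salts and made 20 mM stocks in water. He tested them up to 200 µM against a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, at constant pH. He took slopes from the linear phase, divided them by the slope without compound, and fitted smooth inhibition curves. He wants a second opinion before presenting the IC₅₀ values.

His analysis is sound. The usual worry at this stage is that DMSO travels with the compounds into an assay that tolerates far less of it. RNase P can cope with about 30% on a minihelix in high magnesium and salt, but only around 2% on a more native substrate with fewer ions, and vehicle normalization can hide the resulting slowdown.

His stocks, however, were made in water. No DMSO enters the follow-up reactions, and his wells without compound are already solvent-free controls. A DMSO titration or a switch to PEG 200 would add nothing.

He can present the fitted values with their confidence intervals, stating the substrate and buffer. They need not match the screening potencies, because the assay conditions differ. The ordinary next steps for any fluorescent hit still apply. He should confirm reduced cleavage on a denaturing gel, look for direct binding and dose-dependent substrate displacement, and check that the compounds do not simply bind the substrate RNA.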